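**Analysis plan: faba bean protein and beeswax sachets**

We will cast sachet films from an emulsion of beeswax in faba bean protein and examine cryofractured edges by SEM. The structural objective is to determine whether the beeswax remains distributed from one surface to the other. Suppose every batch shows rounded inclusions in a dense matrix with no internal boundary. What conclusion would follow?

This outcome will be entered as "no separate layers were resolved," with dispersion left open. In pea protein films containing candelilla wax, a similar fracture appearance coexists with three layers in stained sections viewed by differential interference contrast (DIC). Our protein and wax differ, so we will treat missed layering as a risk to test.

Beeswax will be dyed with Sudan Red III before emulsification. Dyed films and lipid-free controls will be marked on the air side, sectioned identically and examined by DIC at 200×.

Color will be scored in bright field on sections of uniform thickness. A band no redder than the core will be read as pointing to settled protein or an edge effect, especially when controls also show it.

As supporting evidence, several SEM fields per face will be compared with controls, at 1000× for porous patches on the air side and 2500× for irregular particles on the underside.

A redder band will be classified as probable beeswax enrichment at that face. We will conclude dispersion only for batches with uniform staining and no apparent coating on either face.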